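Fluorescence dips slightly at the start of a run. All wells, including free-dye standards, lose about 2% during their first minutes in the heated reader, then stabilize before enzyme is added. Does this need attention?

No, this is almost certainly the plate warming up. Many dyes fluoresce less at higher temperature, and a small dip that also occurs in free dye and then levels off fits that well. Since it ends before you add enzyme, it won't affect your rates.

Keep letting the plate settle in the reader, usually for 5 to 10 minutes, and take your baseline and standard values from the stable portion. Have the enzyme near assay temperature if it tolerates that, or add it in a small volume, and keep the plate's time outside the reader short so that it doesn't cool again. Otherwise, carry on as you are.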